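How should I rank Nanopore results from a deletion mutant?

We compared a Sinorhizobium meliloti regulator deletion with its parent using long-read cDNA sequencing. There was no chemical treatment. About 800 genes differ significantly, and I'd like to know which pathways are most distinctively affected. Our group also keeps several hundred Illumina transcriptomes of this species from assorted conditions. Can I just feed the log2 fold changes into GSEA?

**Accepted answer**

Use that Illumina collection first. Genes that vary widely in general also tend to show large log2 fold changes (LFC), crowding constrained pathways out of GSEA. This plasticity comes from the cell's regulation, so switching sequencers or using a mutant doesn't remove it.

Normalize and filter the collection, then fit each gene's SD of log2(RPKM + 1) against its mean with LOESS (span 0.7, degree 1). The residual plus the average fitted SD is its plasticity, TP.

Split your genes with adjusted P < 0.05 by direction. Within each group, regress log10|LFC| on log10(TP) with LOESS (span 0.5, degree 1). Give GSEA the descending values of sign(LFC) × (10^e + 10^m), where e is the residual and m is the group's mean fitted value. Compare with the same genes' raw LFC to see which pathways appear or vanish.

Transfer between platforms isn't established, so check that TP correlates positively with |LFC| and hardly at all with absolute score. Without the initial correlation, skip the adjustment. Report a Wald ranking too, and verify new hits independently.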